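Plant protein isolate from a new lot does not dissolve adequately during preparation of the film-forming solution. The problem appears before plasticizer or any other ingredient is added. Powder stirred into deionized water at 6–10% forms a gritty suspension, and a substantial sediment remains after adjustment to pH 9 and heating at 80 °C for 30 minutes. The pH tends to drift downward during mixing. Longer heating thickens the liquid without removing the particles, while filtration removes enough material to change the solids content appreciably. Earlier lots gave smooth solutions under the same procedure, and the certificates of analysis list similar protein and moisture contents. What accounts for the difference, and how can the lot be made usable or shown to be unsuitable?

The new lot is most likely more aggregated, through harsher processing or warm, humid storage. Certificates report total protein, which says little about solubility. Aggregates swell on heating, explaining the thickening with persistent grit. Slow hydration with falling pH is the next possibility, followed by higher mineral content, particularly calcium.

Compare it with a retained lot. Stir each at 1% for an hour, maintaining pH 9, centrifuge at about 10,000 g for 15 minutes, and measure the fraction of protein in the supernatant. Similar values point to mixing or pH control, while a much lower value implicates the powder. Ash and calcium results would then reveal any mineral difference.

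To rescue it, sift the powder into water at 5 to 6%, stir for two hours and refrigerate overnight. Readjust to pH 9 until stable, homogenize at about 10,000 rpm for three minutes, then heat as usual. If grit remains, try five to ten minutes of pulsed probe sonication on ice. The last resort is an hour at pH 11 to 12 at room temperature before returning to 9, although this adds salt and alters the protein.

Accept the lot if sediment and trial film properties match earlier lots, using identical processing for films being compared. Otherwise, send the supplier the solubility results, request replacement, and add a solubility limit to future orders.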